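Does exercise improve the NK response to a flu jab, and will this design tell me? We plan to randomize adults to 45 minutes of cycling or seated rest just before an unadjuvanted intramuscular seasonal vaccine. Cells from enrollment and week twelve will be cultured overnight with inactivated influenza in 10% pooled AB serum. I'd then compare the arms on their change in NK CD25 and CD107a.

Both arms could look flat whether or not cycling helps. IgG in pooled serum supports those two responses before vaccination. With the serum unchanged, the jab adds only a little CD107a and no CD25.

Make IFN-γ your cellular endpoint and move the follow-up to week two, as its average rise wanes by week twelve. Keep one serum lot, thaw each person's visits together, and subtract antigen-free wells. Compare the arms within cytomegalovirus strata, since the rise occurs mainly in seronegative people. For seropositive participants, add antigen-free wells containing 5 ng/ml IL-12 and 50 ng/ml IL-18, which can expose enhancement that antigen largely misses.

To ask whether cycling affects the antibodies, compare CD107a on enrollment cells given enrollment or week-two plasma. Start with split antigen for six hours.

Outcomes are mixed across labs, so test both assays on a handful of donors, with intact and protein G-depleted serum. If depletion reduces CD107a and CD25 without affecting IFN-γ, and the later plasma changes CD107a, run the full cohort.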